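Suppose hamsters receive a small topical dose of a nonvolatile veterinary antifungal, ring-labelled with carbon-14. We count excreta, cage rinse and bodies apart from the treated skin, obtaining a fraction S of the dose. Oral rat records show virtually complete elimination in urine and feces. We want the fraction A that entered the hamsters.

Most people would set A = S. But absorbed carbon is retained, excreted or exhaled, so A = S + E, where E is the exhaled fraction. If breath carries a quarter of A, which thin evidence suggests is possible, S is only 0.75A.

E depends on metabolism, so neither rat data, oral hamster data nor ring labelling bounds it. Measure it throughout the dermal experiment, drawing air from sealed chambers through two isopropanol traps, then two 1 N NaOH traps, all iced. Without E, we know only that A ≥ S.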